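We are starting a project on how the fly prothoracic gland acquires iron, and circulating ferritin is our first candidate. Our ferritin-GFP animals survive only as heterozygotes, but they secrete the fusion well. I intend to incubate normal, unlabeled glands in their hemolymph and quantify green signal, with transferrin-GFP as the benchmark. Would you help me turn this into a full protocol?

Your donors survive only as heterozygotes, so their cages mix tagged and untagged subunits and probably contain few GFPs. Divide tags per carrier by iron atoms per carrier. With room for 4,500 atoms, ferritin comes to roughly 1:1,000, against 1:1 for your benchmark. It could supply just as much iron and remain invisible. Exposed GFP may also keep the cage off its receptor. Both ideas are unproven, and amplifying the signal would help only with dilution.

Build the protocol around relief of iron starvation.

1. Choose recipients that can respond. This matters most, because normal glands have nothing to recover from. Gland-specific AGBE RNAi creates a functional iron shortage, spares vesicle transport, and causes red-fluorescent heme precursors to build up.
2. Prepare hemolymph from iron-supplemented and iron-chelated donors.
3. Add each to brain-ring gland complexes in Schneider's medium. Try 24–48 hours first and adjust from your controls, since the tissue changes shape by the fourth day.
4. Image under UV and quantify Alas by qPCR, which resolves partial effects better. Count a drop in both, against medium alone, as delivery. Use fat body co-culture as a positive control.
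5. Challenge the result with free ferric ammonium citrate and with hemolymph from transferrin-1 knockdown animals. Trust that knockdown only if their fat bodies have lost the ability to rescue.
6. Run Evi5-deficient glands alongside. Their impaired trafficking should prevent recovery in culture.
7. Cross-check by injecting iron-starved second instars with buffer, free iron, empty ferritin, or loaded horse spleen ferritin, either intact or heat-denatured. The intact loaded form should help development most.

The case for ferritin rests on rescue that depends on donor iron, withstands transferrin loss, and cannot be copied with the iron salt. Even then, you have not demonstrated endocytosis or uptake in healthy glands, excluded every carrier, or shown that injected protein acts directly on the gland.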